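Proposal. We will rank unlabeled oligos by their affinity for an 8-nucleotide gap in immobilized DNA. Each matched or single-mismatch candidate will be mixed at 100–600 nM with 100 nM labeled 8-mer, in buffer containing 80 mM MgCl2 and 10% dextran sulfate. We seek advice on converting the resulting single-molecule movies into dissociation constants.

Review. The proposal infers an invisible binder's strength from a visible one's losses. The simplest conversion assumes that the rival takes only vacant sites, but a rival may also shorten the occupant's stay. That alone would not alter equilibrium occupancy, but if the shortened visits escape detection, the extra loss of probe signal could make these candidates appear to bind more tightly than they do.

Complementary oligos in this range can markedly reduce probe dwell in a gap without any designed toehold. The mechanism is uncertain and findings vary between laboratories, so the applicants should check. They should titrate each matched and mismatched candidate separately, including zero, and report dwell and event frequency alongside localizations per molecule. They should then plot reciprocal mean dwell against concentration. A flat line permits the blocking model. If it rises, they should try 1/τ = 1/τ₀ + kC and fit k before attempting any affinity estimate.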